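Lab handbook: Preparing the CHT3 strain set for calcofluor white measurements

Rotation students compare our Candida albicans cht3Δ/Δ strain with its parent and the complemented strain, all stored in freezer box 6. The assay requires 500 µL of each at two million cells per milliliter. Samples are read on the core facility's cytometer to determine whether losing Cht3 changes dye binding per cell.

1. Streak all three strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v). This choice is essential because YPD broth leaves the mutant in clusters that read as single, overly bright events, whereas these plates should allow separation.
2. Incubate for 24 hours, restreak on fresh Winge agar, and incubate for 14 hours, always at 30°C. Identical histories keep the strains comparable.
3. Harvest directly into PBS, wash, and resuspend. A broth subculture can restore clustering, and liquid Winge can induce filaments.
4. Determine cell bodies per particle over a few hundred particles per strain, using YPD-grown mutant as a clustered control. Evidence for this preparation is only qualitative, so confirm mostly singles and budding pairs. A normal appearance does not indicate a failed deletion.
5. Count, stain, and gate by area versus width in forward and then side scatter. Require similar singlet fractions to avoid biased sampling, and use microscopy if clusters persist.
6. Note the medium and growth phase, because both can affect dye binding.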